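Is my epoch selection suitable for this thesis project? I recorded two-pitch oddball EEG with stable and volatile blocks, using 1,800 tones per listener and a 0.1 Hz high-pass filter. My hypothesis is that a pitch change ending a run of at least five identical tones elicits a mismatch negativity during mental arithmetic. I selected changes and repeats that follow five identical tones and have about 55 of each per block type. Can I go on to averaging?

Yes, go ahead. That selection becomes a liability when people use it to ask whether mismatch differs between stable and volatile blocks. With mild filtering and counts like yours, this subtle interaction can go undetected, and accepting tones after two identical predecessors helps by adding trials.

Your hypothesis, however, is specifically about breaking long runs. Admitting short ones would change what you are measuring, and you have enough trials for the mismatch itself. Keep your criterion, reject artefacts, form each listener's deviant-minus-standard wave across blocks, and test it at your planned electrodes and latency.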